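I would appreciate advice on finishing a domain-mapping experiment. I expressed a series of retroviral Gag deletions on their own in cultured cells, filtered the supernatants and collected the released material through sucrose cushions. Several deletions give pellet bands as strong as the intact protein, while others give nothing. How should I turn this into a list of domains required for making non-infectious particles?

A list drawn from those bands could call an essential domain dispensable. Gag that fails to assemble can still pellet abundantly, perhaps riding on membrane fragments that pass the filter. The evidence is limited and the frequency unknown, so check your own mutants by electron microscopy, especially those that look normal.

Repeat the transfections independently with intact Gag and empty vector. At about 48 hours, collect medium and lysate, and fix cells for thin sections. Using one detection method, calculate pelletable Gag release as 100 × (mutant pellet/lysate) / (intact pellet/lysate).

Inspect the cell surface, interior and surroundings, using the control's dense shells, roughly 100 nm wide, as your reference. List a domain as dispensable only when its deletion gives spherical buds and free particles along with the band. If you find only broad membrane patches, image the pellet too. If that also lacks shells, the domain is needed for recognizable particles in your conditions, possibly just for folding.

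Among expressed mutants without bands, tethered buds suggest failed scission, internal particles suggest mistargeting, and no structures suggests early assembly failure.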